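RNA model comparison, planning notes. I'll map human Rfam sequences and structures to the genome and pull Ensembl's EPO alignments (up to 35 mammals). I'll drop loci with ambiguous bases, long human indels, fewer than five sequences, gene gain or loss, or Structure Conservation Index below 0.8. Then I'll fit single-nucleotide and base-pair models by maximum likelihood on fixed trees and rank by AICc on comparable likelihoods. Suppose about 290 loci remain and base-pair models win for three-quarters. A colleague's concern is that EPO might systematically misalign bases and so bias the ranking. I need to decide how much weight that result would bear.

What does this ranking respond to? AICc rewards a base-pair model when the two columns of a stem pair are better predicted together than separately, by enough to pay for any extra parameters. For misalignment to create that advantage, it would have to manufacture complementarity between specific, distant columns. EPO aligns genomic sequence without knowing the RNA structure, so its errors should mostly break pairs and weaken that signal. To overturn the majority, errors would have to create false wins at over 70 of roughly 218 loci. Among mammalian sequences already filtered for long indels, gene turnover and poor structural conservation, I find that implausible, although a few close rankings could move.

What else could give the signal? Base-pair models gain likelihood simply because stems contain mostly Watson–Crick and GU pairs, even when few substitutions have occurred. That is a legitimate advantage in describing the data, but a win at a nearly invariant locus says little about compensatory substitution. If the annotated partners were really independent in both composition and change, I would expect single-nucleotide models to win, and alignment errors blind to structure would rarely reverse that.

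I also consider the Structure Conservation Index cutoff. It enriches for loci whose pairing is maintained, so the winning fraction could be lower among those excluded. That limits how far I can extend the figure, while leaving the comparison within the retained set valid.

I would give the result substantial weight as evidence that base-pair models fit most of these conserved mammalian RNAs better, and I would go ahead as planned. EPO misalignment is unlikely to explain it and would more probably understate the advantage. I would report the three-quarters as applying to the filtered loci, with the AICc differences showing how decisive the wins are.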